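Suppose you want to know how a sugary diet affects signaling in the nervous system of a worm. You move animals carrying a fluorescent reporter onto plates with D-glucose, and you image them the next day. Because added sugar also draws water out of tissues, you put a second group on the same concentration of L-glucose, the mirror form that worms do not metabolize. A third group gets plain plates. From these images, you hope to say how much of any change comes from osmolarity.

You need a fourth group, on equimolar sorbitol, from the very first run. L-glucose tells you whether the sugar has to be metabolized. But it keeps the chemical reactivity of glucose and can produce the same response, so subtracting it may erase the effect you came to find. Sorbitol supplies the dissolved particles without that reactivity. Compare each glucose directly with sorbitol. If all three shift the signal alike, osmolarity is likely. If both glucoses go beyond sorbitol, suspect glucose itself. Two matching glucoses, with no sorbitol beside them, leave the question open.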